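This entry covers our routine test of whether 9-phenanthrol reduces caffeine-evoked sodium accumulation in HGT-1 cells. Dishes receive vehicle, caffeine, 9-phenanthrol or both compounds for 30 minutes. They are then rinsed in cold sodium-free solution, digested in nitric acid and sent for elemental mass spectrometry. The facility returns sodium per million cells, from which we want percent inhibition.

1. Use the values directly, because mass spectrometry involves no dye. Knockdown takes priority in SBFI assays of these cells, where 9-phenanthrol overlaps the spectrum, nicotine lowers baseline, and 500 μM TPPO mimics 3 mM caffeine, roughly doubling the response and concealing TRPM5's large contribution. This protocol uses neither SBFI nor those other drugs.
2. Calculate 100 × [1 − (both − blocker)/(caffeine − vehicle)], so that each response has its own baseline.
3. Average across independent experiments to capture day-to-day variation, and report inhibition as usual.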